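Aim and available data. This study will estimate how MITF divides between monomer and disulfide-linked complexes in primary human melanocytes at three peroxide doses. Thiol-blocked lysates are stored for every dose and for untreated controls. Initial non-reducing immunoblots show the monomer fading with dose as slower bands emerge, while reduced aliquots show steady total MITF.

Oxidized monomer can be invisible to an antibody until reduced, so even a vanished band may contain most of the protein. We will therefore take proportions from diagonal gels. Each lysate will be separated without reductant, and its lane will then be reduced (initially 500 mM DTT, 65 °C, 15 minutes, titrated to maximal recovery), rerun at right angles and blotted. The endpoint is C/(C + D), where D is unsaturated monomer signal on the diagonal and C is the summed signal released from larger species. Estimates will be reported as approximate, because large complexes may enter gels poorly.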